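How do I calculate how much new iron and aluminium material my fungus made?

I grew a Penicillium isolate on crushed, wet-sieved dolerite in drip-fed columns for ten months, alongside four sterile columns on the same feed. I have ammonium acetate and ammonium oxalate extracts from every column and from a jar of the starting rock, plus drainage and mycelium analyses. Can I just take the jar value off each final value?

Best answer: Use your sterile columns as the reference. Freshly crushed rock, however well washed, can give up more to both reagents than weathered rock does. Your subtraction would equal new material minus lost initial extractability, so it could be negative despite real precipitation. Fresh surfaces and clinging fines probably explain this, although that has not been tested directly.

With all solids extracted identically, calculate moles of each element as (extract molarity − reagent blank molarity) × extract volume in litres × column dry mass / subsample dry mass. Show starting and final amounts together, labelled acetate-extractable and oxalate-extractable, and call the difference a net change in extractability.

Then subtract the sterile mean from the inoculated mean. Both groups were leached for ten months, so this estimates the relative effect of the fungus. Separately, report drainage export minus feed inputs plus mycelial uptake as minimum release.

To claim new phases, you need support from grain surfaces and from extract element ratios compared with the primary minerals. Otherwise formation remains unresolved, and your final pools are upper bounds on the secondary material these reagents recover.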